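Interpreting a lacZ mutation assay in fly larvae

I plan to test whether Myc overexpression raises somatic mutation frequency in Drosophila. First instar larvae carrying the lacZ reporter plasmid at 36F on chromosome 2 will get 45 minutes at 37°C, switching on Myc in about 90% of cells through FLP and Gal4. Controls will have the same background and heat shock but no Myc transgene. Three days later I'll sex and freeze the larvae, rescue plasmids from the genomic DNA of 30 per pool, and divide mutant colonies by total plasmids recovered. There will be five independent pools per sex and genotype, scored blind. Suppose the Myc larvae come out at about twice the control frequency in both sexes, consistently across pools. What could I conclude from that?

Let's start with amounts. Myc drives growth and endoreplication, so these larvae may yield more reporter copies. We divide by total plasmids recovered, though, so extra DNA alone cannot double the frequency. If extra replication leaves more mutations per copy, that is a real increase.

Now we check timing. Induction should take hours, leaving most of three days and several rounds of replication for mutations to accumulate. The uninduced tenth of cells and any pre-existing mutations dilute the effect. If 90% of rescued copies came from induced cells, an overall doubling would mean roughly 2.1-fold in those cells, so we lose little.

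Could 36F be peculiar? Position can influence baseline frequency, but both genotypes share the site. To mislead us about the direction, Myc would have to damage this insertion while sparing the rest of the genome. Replication stress and oxidative damage act broadly, and nothing suggests special targeting here, although the size of the effect could vary between sites.

We can conclude that Myc overexpression raises somatic mutation frequency in larvae of both sexes, by about twofold at this reporter. That does not establish the mechanism or a higher rate per replication, and a second insertion would test how widely the twofold figure applies.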